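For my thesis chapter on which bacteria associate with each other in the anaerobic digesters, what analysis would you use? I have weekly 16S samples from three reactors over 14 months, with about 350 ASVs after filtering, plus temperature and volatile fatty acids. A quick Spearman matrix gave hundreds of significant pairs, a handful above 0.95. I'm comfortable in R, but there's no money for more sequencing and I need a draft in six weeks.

I'd build a sparse network from centred log-ratio (CLR) abundances, adjusted for reactor, time and temperature. Raw Spearman overstates the evidence because proportions are interdependent, consecutive weeks are similar, and taxa share environmental responses.

First inspect the pairs above 0.95. Nearly identical sequences with matching taxonomy may be 16S copies from one genome, but separate organisms can also hold a constant ratio, and true copies can drift. BLAST both against whole genomes, and merge provisionally if both match exactly at separate loci in one. Many digester taxa lack complete genomes, so run the network with unresolved pairs both merged and separate. Keep unrelated taxa separate however steady their ratio, as they could be real partners, but check them against your blanks.

Keep roughly 100 to 150 ASVs present in at least 30% of samples. Add a small pseudocount, CLR transform, and fit each in mgcv with reactor, temperature and a smooth time trend per reactor. Run graphical lasso on the residuals using huge, with StARS selection at 0.05. Repeat with volatile fatty acids included, since they may mediate the interactions you want.

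Bootstrap in blocks of four to eight weeks, and emphasise edges that recur in about 80% of fits and have the same sign in all three reactors. Present them as associations, using known syntroph and methanogen pairings as a plausibility check if your primers cover archaea.

Allow one week for cleaning, two for analysis and three for writing. If the network is unstable, residual correlations among the 30 to 50 commonest genera will still make a defensible chapter.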